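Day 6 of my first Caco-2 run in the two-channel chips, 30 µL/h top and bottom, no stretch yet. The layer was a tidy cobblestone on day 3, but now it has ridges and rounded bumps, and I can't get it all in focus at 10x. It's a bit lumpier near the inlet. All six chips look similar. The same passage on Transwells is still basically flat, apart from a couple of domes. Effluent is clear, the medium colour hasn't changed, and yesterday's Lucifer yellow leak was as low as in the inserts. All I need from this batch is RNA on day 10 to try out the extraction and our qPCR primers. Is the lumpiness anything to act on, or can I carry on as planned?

Carry on as planned. Caco-2 cells under continuous flow normally start forming villus-like ridges and bumps at about this stage, even without stretch, while static Transwells stay mostly flat. The layer is now simply taller than your depth of focus. Slightly more growth near the inlet is common, and six similar chips with clear effluent and a tight barrier are reassuring.

Expect it to get lumpier by day 10. Keep the flow as it is, and glance at the outlets daily for shed clumps or bubbles. I'd only intervene if sheets lift, bare membrane appears or the effluent turns cloudy.

For the harvest, rinse both channels gently with PBS, then lyse on the chip with about 100 to 150 µL of your kit's guanidine buffer. Pipette it back and forth through the cell channel, repeat with fresh buffer, and pool to the kit's recommended volume. Check under the microscope that the membrane is clear, since thick ridges lyse more slowly. Homogenise well and include a DNase step, or freeze the lysate at -80 °C for later. One chip should give plenty for primer testing.

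Harvest a Transwell alongside as an extraction control, so that a poor chip yield is easy to trace to recovery from the channel.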